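New histones in yeast carry an acetyl tag on lysine 56. Look for that tag where histones are repackaging repaired DNA, though, and you may see no rise. Enzymes probably remove it too fast. Inhibit them with nicotinamide, and a brief peak can appear.

Now take a yeast mutant that digests its own contents even when well fed. The reporter enzyme for that digestion can sit near background, probably because the cells multiply quickly enough to thin it out. Stop them dividing, and it climbs.

Both signals behave like water in a sink, where the depth depends on the drain as well as the tap.

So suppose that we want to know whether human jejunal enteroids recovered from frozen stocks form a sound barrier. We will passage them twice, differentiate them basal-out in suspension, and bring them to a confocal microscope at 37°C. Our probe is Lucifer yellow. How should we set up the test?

Our sink is the lumen, and sealed junctions plug its drain, as the inhibitor and the arrest appear to do in yeast. What you couldn't guess is that there can be a running tap. These cells can secrete Lucifer yellow into the lumen, probably through apical BCRP. Reject the bright enteroids as leaky, and you may throw out your best cultures.

Laboratories don't all find this, so run a loading time course on your own line. If the lumens fill, test the plug by measuring retention. Load with 100 µM dye for around 30 minutes at 37°C. Follow about 40 enteroids for 90 minutes in calcium-containing medium, dividing luminal intensity by bath intensity. Then open the junctions with EDTA, in excess of the divalent cations, and look again in 30 minutes. Pass those that filled, stayed bright and only then dimmed.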